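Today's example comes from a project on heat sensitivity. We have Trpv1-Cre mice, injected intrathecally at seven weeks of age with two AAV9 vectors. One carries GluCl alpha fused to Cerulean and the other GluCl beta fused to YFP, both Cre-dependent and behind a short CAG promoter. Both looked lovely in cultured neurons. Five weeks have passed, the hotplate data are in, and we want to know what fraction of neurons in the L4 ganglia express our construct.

Notice that those fluorescent proteins are attached to a membrane channel. A tag in that position probably accumulates far less than free GFP, and whatever you saw in the dish, the ganglion may be too dim to score even with antibodies. Nudge your threshold and your answer changes.

So we go after the message, using RNAscope. Cut fixed cryosections under RNase-free conditions, pretreat with peroxide and protease, and hybridise a sequence-matched eGFP probe for two hours at 40°C. Amplify, develop and costain the neurons. Alongside, run a positive-control probe for RNA quality and a negative-control probe for background. Hold the exposure steady, and draw your line two standard deviations above the mean of that background. Out of some 300 neurons or more per mouse, the fraction over the line contains mRNA for at least one subunit.

You also need Cre-negative littermates that received both vectors, because they tell you the leak.

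I should add that the evidence against antibodies here is qualitative. If you want to know what they miss, stain the next section along and compare.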